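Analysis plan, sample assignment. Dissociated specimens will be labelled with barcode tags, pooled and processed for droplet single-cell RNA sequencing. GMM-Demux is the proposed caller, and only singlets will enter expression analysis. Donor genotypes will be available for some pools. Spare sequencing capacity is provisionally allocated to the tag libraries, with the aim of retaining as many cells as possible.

Beyond an optimal tag depth, GMM-Demux and HTODemux increasingly misclassify CellPlex-labelled lung tumour singlets as doublets. To learn whether our pools are affected, we will run GMM-Demux and deMULTIplex2 on identical barcodes at 1%, 10%, 50% and 100% of tag reads. If only GMM-Demux's doublet fraction keeps growing, deMULTIplex2 will replace it, subject to checks for missed doublets and excess unassigned cells, using genotypes where available. Neither hashedDrops nor hashSolo will count as an equivalent substitute. Spare reads, potentially useful for noisy libraries, will go only to pools whose assignments are still improving.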